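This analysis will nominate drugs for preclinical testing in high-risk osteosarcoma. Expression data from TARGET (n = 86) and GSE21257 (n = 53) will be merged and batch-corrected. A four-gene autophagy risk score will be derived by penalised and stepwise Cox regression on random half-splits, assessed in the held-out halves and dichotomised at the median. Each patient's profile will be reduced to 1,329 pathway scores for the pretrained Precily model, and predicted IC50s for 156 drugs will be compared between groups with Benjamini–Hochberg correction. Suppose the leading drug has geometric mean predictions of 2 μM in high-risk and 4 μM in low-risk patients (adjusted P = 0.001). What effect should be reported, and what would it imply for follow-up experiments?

The effect will be reported as a twofold lower predicted IC50 in high-risk patients (geometric mean ratio 0.5, with its confidence interval; adjusted P = 0.001), making this drug the first candidate for preclinical testing.

Using the same expression data twice would be circular if drug predictions helped define the groups, or the groups helped train Precily. Neither happens, since the score is fitted to survival and Precily is already fixed. Expression programmes linking the two are what the analysis seeks.

Follow-up will measure dose–response curves in osteosarcoma models with high and low scores, spanning well either side of 2–4 μM, to test whether the predicted twofold difference appears in cells.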